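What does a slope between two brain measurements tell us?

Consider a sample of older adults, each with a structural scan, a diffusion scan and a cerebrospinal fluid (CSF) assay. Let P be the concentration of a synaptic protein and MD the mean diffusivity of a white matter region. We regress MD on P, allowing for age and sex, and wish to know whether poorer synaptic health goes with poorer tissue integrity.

Both numbers arise from tissue and fluid together. Protein released by the brain disperses into CSF, so a larger fluid space may lower P. Meanwhile, a voxel with a fraction f of its signal from CSF has, roughly,

MD ≈ (1 − f)D + f(4D) = D(1 + 3f),

where D is tissue diffusivity and CSF diffusivity is about 4D. Slight contamination therefore raises MD, even in voxels that pass a fractional anisotropy threshold. Larger ventricles may increase f.

Let V represent ventricular enlargement. Leaving other covariates implicit, write

MD = a + bP + cV + error.

Omitting V gives the slope

b₀ = b + c × Cov(P, V)/Var(P).

Contamination makes c positive, and dilution makes the covariance negative. Thus b₀ can be negative when b is zero, imitating the biological prediction. Controlling for white matter volume does not hold V fixed, so V itself must enter the model.

1. Extract total ventricular and intracranial volumes from the structural scan.
2. Remove head size by regressing ventricular on intracranial volume, and define V as the standardized residual. Check whether P falls and MD rises with V.
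3. In one fixed sample, estimate b₀ without V and b with it, retaining age, sex and other covariates. Because the covariance depends on the protein and c on the region, fit every combination.
4. Give both estimates, their confidence intervals and the attenuation, 1 − b/b₀. Lost significance alone may only mean a wider interval.
5. Repeat among cognitively unimpaired participants.

If b stays near b₀, the association is independent of ventricular size. If it moves well toward zero, the association cannot be separated from enlargement. Without V, acknowledge dilution and partial volume as untested.

The algebra cannot identify an artifact, because real neurodegeneration can produce the same signs. Direct evidence for the mechanism is sparse. Eroded masks or multi-shell free-water models can probe contamination, and reference-protein ratios can probe dilution.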